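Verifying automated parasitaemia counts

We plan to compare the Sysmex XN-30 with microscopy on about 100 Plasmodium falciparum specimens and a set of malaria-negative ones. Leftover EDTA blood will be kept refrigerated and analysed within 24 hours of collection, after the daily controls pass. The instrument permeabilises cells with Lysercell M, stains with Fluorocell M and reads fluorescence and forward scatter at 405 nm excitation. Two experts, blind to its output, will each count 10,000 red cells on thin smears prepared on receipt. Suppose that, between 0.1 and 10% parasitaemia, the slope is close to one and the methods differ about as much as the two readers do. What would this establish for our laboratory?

Let's follow a parasite into the tube. It is most likely a ring, since mature falciparum stages largely sequester. It cools, its metabolism slows, and it waits inside an intact red cell. Could it disappear or stain differently before measurement? We would need appreciable selective lysis or nucleic acid loss, and neither is likely within 24 refrigerated hours. Cold also prevents it from maturing and rupturing its host. On permeabilisation it need not be alive, only retain material that binds the dye. Because our smears were fixed in time at receipt, substantial storage losses would show as low instrument counts, which we do not see.

Could noisy microscopy hide disagreement? At 0.1%, each reader finds about ten infected cells, giving roughly 30% counting error, against roughly 10% at 1% parasitaemia. Modest bias could therefore hide at the bottom, but hardly across the range.

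We would have verified that the XN-30 quantifies P. falciparum comparably to expert microscopy between 0.1 and 10%, under our handling conditions. That supports routine use for this purpose. We would report specificity separately from the negative specimens, and would not extend the claim to lower densities, other species or older blood.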